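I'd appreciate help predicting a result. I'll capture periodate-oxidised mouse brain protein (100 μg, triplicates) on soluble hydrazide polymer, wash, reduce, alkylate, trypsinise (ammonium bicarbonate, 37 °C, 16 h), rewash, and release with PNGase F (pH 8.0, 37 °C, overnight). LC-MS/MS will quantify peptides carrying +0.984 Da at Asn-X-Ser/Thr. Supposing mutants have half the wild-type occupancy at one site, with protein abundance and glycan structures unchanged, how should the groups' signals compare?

The mutant signal at that site should be about half the wild-type signal (a log2 ratio near −1), with other sites unchanged. Only glycosylated copies of the peptide stay attached after trypsinisation, and PNGase F converts their Asn to Asp, so recovery tracks occupancy when protein abundance and glycans are constant.

Long, warm incubations at pH 8 can also deamidate unoccupied Asn, giving the same +0.984 Da. To hide the difference, though, those peptides would have to reach the final sample in quantity. They have no glycan tether and leave in the rewash, so the deamidated fraction of any trace carryover should barely shift the ratio.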